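Occupancy surveys aim to establish which plots an animal inhabits. Observers record calls and droppings, but sometimes misplace a call or mistake old sign for new. If every record counts as presence, repeated visits gradually fill the vacant plots.

Screens for essential malaria parasite genes count failed disruptions as evidence of need. Yet a faulty construct fails in every repeat, even when its gene is dispensable. Both methods turn occasional errors among true negatives into an inflated total.

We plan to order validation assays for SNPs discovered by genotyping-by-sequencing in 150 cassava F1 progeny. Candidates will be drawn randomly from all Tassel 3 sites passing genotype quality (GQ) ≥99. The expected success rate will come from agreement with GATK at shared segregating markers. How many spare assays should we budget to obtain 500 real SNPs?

The success rate comes from convincing positives, but will be applied to a list that misread negatives can also enter. When negatives abound, they can make up much of that list.

| Case | True negative | Error | False find |
|---|---|---|---|
| Survey | Vacant plot | Misjudged sign | Resident |
| Screen | Dispensable gene | Failed construct | Essential gene |
| Cassava | Monomorphic site | False heterozygote | Rare-allele SNP |

The budget would therefore fall short, with assays wasted on invariant sites.

Limited evidence puts Tassel's spurious SNPs at up to roughly thirty times those of GATK at GQ ≥20, despite similar accuracy at shared markers. Before budgeting, divide each caller's sites at heterozygosities of 0.2 and 0.8, splitting the middle group at minor allele frequency 0.37. Count Mendelian errors per class, treating all minor-allele calls in the lowest as false. Then choose candidates with heterozygosity around 0.4–0.6 and consistent parents, and set the spares from a pilot of those.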